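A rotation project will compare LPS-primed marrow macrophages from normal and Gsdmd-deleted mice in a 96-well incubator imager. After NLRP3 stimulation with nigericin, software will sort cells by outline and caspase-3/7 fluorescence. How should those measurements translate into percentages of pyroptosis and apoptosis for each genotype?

Stimulate with 5 mM ATP when classifying outlines. Sorting requires the two deaths to look different, yet nigericin can inflate knockouts containing active apoptotic caspases until they resemble pyroptotic cells. Under ATP, they shrink. Both deaths generate caspase-3/7 fluorescence, so add propidium iodide and treat fluorescence that well precedes its entry as supporting apoptosis.

Laboratories report differing outcomes, so put both triggers on the first plate. If fluorescent knockouts swell under nigericin but shrink under ATP, with lasting fragmentation prevented by NLRP3 inhibition, calculate your percentages for ATP.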